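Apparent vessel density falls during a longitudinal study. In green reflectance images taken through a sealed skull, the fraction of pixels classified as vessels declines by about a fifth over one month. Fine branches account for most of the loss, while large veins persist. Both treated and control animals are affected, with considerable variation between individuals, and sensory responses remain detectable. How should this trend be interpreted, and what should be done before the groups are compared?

The likeliest explanation is that the window is losing clarity. Bone growth or aging cement scatters light, pushing fine branches below the segmentation threshold while large veins survive. A decline in both groups fits this, and sensory responses are coarse enough to persist through considerable blur.

To check, register each animal's images to baseline and measure the contrast and edge sharpness of large veins. Then blur and reduce the contrast of the baseline image until those veins match the final session, and segment it again. If that reproduces the loss, optics are sufficient to explain it. Patchy haze suggests bone changes or lifting cement, whereas shifts shared across animals on one date suggest focus or illumination. Real vessel loss or narrowing becomes plausible if branches vanish while equally fine neighbors stay sharp.

Before comparing groups, flatten the illumination and, blind to treatment, restrict analysis to regions and vessel sizes resolvable throughout. Test the treatment by time interaction in a mixed model with animal as a random effect. Report it with and without image quality as a covariate, since treatment could itself affect the skull.

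Call the measure apparent vessel area fraction. If fine vessels are central to the claim, confirm it with two-photon angiography or endpoint lectin or CD31 staining.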